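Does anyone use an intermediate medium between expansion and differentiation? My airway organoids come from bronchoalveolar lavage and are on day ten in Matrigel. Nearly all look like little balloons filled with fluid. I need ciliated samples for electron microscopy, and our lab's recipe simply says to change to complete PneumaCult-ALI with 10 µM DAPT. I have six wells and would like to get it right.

Follow your recipe. An intermediate step is meant for swab-derived nasal organoids, which commonly remain solid and then show few motile cilia, probably for lack of internal space. Four days in growth-factor-free Advanced DMEM/F-12 helps them form cavities. Your fluid-filled lung organoids already have that space.

Change the medium now and renew it every second day. Reports on the link between cavities and ciliation differ among labs, so check what share of all your organoids beat along the inner edge before you fix them.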